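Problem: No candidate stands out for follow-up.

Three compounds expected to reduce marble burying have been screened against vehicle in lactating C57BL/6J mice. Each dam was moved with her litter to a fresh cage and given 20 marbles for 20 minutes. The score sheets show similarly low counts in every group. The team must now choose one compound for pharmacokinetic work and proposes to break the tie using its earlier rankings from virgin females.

Remedy: Repeat the screen without pups before ranking anything. Dams with litters bury roughly one marble in either fresh or home cages, leaving no decrease to detect. Keep the pups warm in another room, beyond hearing, throughout 30 minutes of acclimation and the 20-minute test. Confirm that vehicle counts rise well above two, then rank compounds by their reduction from vehicle, checking for sedation. Virgin rankings cannot break the tie, because repeated low-dose citalopram, for example, can leave virgins unchanged yet almost eliminate burying in separated dams.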